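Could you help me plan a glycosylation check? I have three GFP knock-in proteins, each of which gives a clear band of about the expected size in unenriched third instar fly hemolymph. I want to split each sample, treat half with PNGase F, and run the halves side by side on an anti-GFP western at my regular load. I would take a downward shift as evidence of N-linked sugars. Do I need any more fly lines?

You need only an untagged line to identify background bands. More tagged lines matter when you are asking whether untested proteins circulate and must interpret empty lanes. Anti-GFP westerns of unenriched larval hemolymph miss many proteins that do circulate, so such a screen needs several known ones to gauge how often that happens. All three of your proteins already give clear bands, and your question is how those bands move.

Denature each sample and divide it equally. Add PNGase F to one half and buffer to the other, then incubate both under the supplier's conditions. Digest a standard glycoprotein such as RNase B in parallel and check it on a stained gel to confirm that the enzyme is active. Run each hemolymph pair in adjacent lanes, using a gel that resolves a few kilodaltons at the size of your fusions.

Go ahead as planned, and read a discrete downward shift relative to the mock-treated lane as evidence of N-linked glycans.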